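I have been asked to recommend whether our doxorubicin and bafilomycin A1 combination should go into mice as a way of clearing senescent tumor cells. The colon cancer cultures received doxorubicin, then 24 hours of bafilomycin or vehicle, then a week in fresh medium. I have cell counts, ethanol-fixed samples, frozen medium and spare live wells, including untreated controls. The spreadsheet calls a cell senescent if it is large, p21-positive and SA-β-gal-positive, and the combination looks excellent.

My recommendation depends on whether those cells really disappeared. SA-β-gal is lysosomal, and a day of bafilomycin can leave it nearly undetectable a week later. Requiring three markers gives me no protection when losing one fails the cell. I need to drop the stain from the definition.

I'll label the spare wells with EdU for 24 hours and count EdU-negative cells above the untreated 95th percentile for both area and p21. I'll also run the fixed samples with propidium iodide and RNase, locate 2C from untreated cells, and take the fraction of intact singlets above 4C, keeping the giants. I'll multiply each fraction by cells per dish, since slower diploid regrowth alone could shift the percentages.

This interference is known mainly from one colon line, so I should check that my imaging score tracks staining after doxorubicin alone. IL-8 and VEGF per cell, alongside a death assay, will help me interpret it. If large, arrested cells remain just as numerous after bafilomycin, I cannot justify using mice on a claim of clearance.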